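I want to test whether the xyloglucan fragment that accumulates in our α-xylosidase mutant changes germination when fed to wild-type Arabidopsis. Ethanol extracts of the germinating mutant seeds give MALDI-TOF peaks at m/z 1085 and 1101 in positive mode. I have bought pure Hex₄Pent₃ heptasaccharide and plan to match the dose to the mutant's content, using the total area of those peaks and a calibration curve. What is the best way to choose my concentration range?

First find out whether the sugar you bought is the one your seeds accumulate. In germinating seeds lacking α-xylosidase, a substantial part can be oxidized. The oxidized sodium adduct (1101.333) and unmodified potassium adduct (1101.312) need resolving power above 50,000 to separate, beyond routine MALDI-TOF. Your total could therefore lead you to feed too much unmodified sugar while leaving a major product untested.

1. Extract more seeds without glycanase, adjusting to 70% ethanol. Centrifuge, dry the supernatant and redissolve it in water. Take some purchased sugar through the same procedure to reveal oxidation during handling.
2. Run LC with high-resolution negative-mode electrospray, which measures ions without the metal. Size exclusion in 50 mM ammonium formate with 0.1% formic acid is suitable.
3. Look for both 1061.341 and 1077.336, the unmodified and oxidized [M−H]⁻ ions. This is the essential step, because searching only for your purchased compound can miss the accumulation. Check other expected sugars for partners 15.995 Da higher too, such as 1223.394 with 1239.389.
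4. Fragment 1077. A product at 941 means that the normal 120 Da cross-ring loss has become 136 Da, putting the oxygen on the reducing-end hexose. Ions at 131, 149 and 293 support xylosyl side chains, and 647 and 353 are backbone cleavages. Without usable fragments, the identity stays tentative.
5. Integrate the forms separately against a reference, such as sucrose if it is stable across samples. Oxidized sugar may ionize better, so molar amounts require standards for each form.
6. Respot the MALDI sample with excess sodium. A potassium signal should fall relative to 1085, although a partial fall still allows a mixture.

Center your doses on the calibrated amount of unmodified sugar alone. If the oxidized form is present, state that you have not tested it directly. Its cause and biological role are unknown, so you cannot assume that the two act alike.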